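A drug embedded in the polymer HPMCAS-HF can release well at the standard test pH of 5.8, yet poorly at 5.0, which a fed monkey's intestine may reach. The polymer barely dissolves there, probably letting the drug crystallize, so the standard test overpredicts absorption.

Similarly, light trimming of sequencing reads suits the assembly program Trinity but can cost SOAPdenovo-Trans many genes, probably through leftover errors or adapters. Both readings tell me that a verdict belongs partly to the setting under which it was reached.

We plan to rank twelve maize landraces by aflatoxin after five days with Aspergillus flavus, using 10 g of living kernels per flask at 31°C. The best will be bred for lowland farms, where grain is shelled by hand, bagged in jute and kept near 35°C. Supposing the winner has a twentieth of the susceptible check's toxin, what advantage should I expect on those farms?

I would be carrying a score from one condition into another. Candidates have different working ranges, so their gaps needn't survive the move. My incubator corresponds to the standard pH, the sack to the intestine, and the landraces to programs with unequal tolerances. Promising twentyfold protection could badly oversell the winner.

The analogies can't tell me what four degrees will do. That takes a fact about maize: a line resistant at 31°C can be as contaminated as a susceptible one at 35°C, probably because its defences falter while the fungus carries on. The evidence covers few lines, so I should expect anything down to no advantage. Before quoting a figure, I'll run the leaders and checks side by side at 31°C and 35°C, in triplicate, twice, and judge each by its more contaminated temperature.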